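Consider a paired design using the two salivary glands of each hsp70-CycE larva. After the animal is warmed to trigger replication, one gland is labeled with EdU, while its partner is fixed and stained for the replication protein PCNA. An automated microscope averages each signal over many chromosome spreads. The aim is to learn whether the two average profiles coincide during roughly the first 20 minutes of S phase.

Let a nucleus enter S phase at time T after heating ends. At dissection time t, it has replicated for t − T minutes. If entry runs from a to b, catching every nucleus requires t ≥ b, when the leaders are already at least b − a minutes in. Waiting cannot shrink this spread, and pairing cannot cancel differences among individual nuclei.

The design therefore needs b − a to be about 20 minutes or less. The standard 37 °C pulse gives a much wider range, probably because each cell adds its own delay in recovering transcription. A 30-minute pulse at 35 °C gives a ≈ 70 and b ≈ 90 with recovery at room temperature.

Nuclei already replicating naturally fall outside these bounds, so use larvae approaching pupation, in which few remain.

It follows that you should pulse at 35 °C and dissect between 70 and 90 minutes, keeping EdU labeling to 7–10 minutes. Because a and b are approximate, locate them in your stock by scoring patterns at ten-minute steps from 60 to 100 minutes against unheated controls.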